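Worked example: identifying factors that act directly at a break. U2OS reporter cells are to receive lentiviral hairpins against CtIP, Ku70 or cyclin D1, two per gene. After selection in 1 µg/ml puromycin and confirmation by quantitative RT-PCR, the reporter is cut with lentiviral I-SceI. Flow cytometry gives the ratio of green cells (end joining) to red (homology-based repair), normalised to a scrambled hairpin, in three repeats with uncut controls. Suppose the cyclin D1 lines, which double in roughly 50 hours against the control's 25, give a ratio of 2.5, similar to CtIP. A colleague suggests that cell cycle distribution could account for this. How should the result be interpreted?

The colours record how a break was eventually repaired, which depends on both the machinery available and the phase the cell was in. Homology-based repair is largely confined to S and G2, whereas end joining also works in G1. Since cyclin D1 drives progression through G1, it is worth asking what you would see if it did nothing at the break.

Suppose, roughly, that control cells spend 13 of their 25 hours in S and G2. If the extra 25 hours in the knockdown are spent in G1, that share falls from about a half to a quarter. Red events could then halve, doubling the ratio even with green unchanged. If the additional G1 breaks also go to end joining, the ratio could rise about threefold. Repeated cutting and cycling during the assay will blur these numbers, but your 2.5 sits within the range expected from cell cycle alone.

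Your controls don't separate these explanations. Two hairpins and RT-PCR support an on-target effect, but slower cycling is itself on target. Taking a ratio largely cancels differences in I-SceI delivery, but it cannot cancel something that favours one pathway. Matching CtIP in magnitude doesn't imply sharing its mechanism.

Your colleague is therefore right. The result shows that cyclin D1 depletion shifts repair outcomes, most likely in large part through G1 accumulation, and it neither establishes nor excludes a direct role. Measure EdU incorporation and DNA content at the time of cutting, and report green and red frequencies separately. Then compare cells slowed to a similar profile with a titrated CDK4/6 inhibitor, and score RAD51 foci after irradiation specifically in EdU-positive cells. A defect that persists in phase-matched cells and is rescued by hairpin-resistant cyclin D1 would justify testing for recruitment to the break.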